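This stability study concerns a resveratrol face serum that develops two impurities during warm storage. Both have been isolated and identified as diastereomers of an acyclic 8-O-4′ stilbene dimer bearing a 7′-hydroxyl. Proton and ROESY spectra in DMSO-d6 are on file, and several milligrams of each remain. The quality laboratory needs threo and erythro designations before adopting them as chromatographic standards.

We will compare the C-7′ and C-8′ shifts of the two impurities and provisionally designate as threo the one in which both lie downfield, normally by 0.5–1 ppm. The carbon spectra will share solvent, temperature and referencing, and will resolve a few tenths of a ppm. HSQC and HMBC will establish each signal's identity.

The spectra on file cannot decide the matter. In DMSO-d6, either diastereomer is expected to have an H-7′/H-8′ coupling of roughly 6 Hz, which defeats the conventional distinction between large threo and small erythro couplings. ROE patterns are similarly uninformative.

For confirmation, both standards will be redissolved in acetone-d6. The coupling will be taken from H-8′ to avoid hydroxyl splitting at H-7′. The threo candidate should approach 7 Hz, about 1 Hz above its partner. Because experience with this check is limited, we will require it to agree with the carbon ranking, and will otherwise label both standards tentatively.

Literature comparisons will be restricted to the same solvent and 7′ substituent. Certificates will state relative configuration only.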